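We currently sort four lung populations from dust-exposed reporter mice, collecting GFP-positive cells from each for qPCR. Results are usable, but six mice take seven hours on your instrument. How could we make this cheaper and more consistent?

The biggest saving will probably come from magnetic enrichment before sorting, since much of your 70 minutes per mouse is likely spent on unwanted cells. If all four populations are leukocytes, deplete abundant lineages you don't need. If they include epithelial or other structural cells, split with CD45 beads and sort each fraction separately. Compare enriched and untouched halves of one digest first, checking recovery, expression and whether the time saved pays for the beads.

If your question is which populations respond, consider dropping the GFP gate and comparing target genes in each whole population with vehicle controls. Collection is faster, and wild-type mice suffice. NF-kB reporter staining can stay blank in lungs inflamed by mild sterile particles. Flow may be more sensitive, so check whether your GFP-negative cells also induce genes such as Cxcl1 and Cxcl5.

I would also stop at a fixed number of cells. For a modest qPCR panel, 1,000 to 2,000 per population, sorted directly into lysis buffer, is usually enough, and equal inputs improve consistency. Collect populations simultaneously where possible, keeping the sorted volume within your extraction kit's limit.

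Lyse red cells, include DNase in the digest and filter just before loading, at around 10 million cells per mL. Keep digestion times identical, hold samples on ice, reuse a bead-checked template and alternate control and exposed mice so that waiting time doesn't mimic treatment. Set any GFP gates with a dust-exposed nonreporter mouse, because particle-laden macrophages can be strongly autofluorescent.

If you mainly need to know which cells activate the reporter, run every mouse on a cheaper analyzer and sort only a subset for confirmation, using qPCR before calling any population unresponsive. Beads alone suit whole-population expression, but cannot select GFP-positive cells.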